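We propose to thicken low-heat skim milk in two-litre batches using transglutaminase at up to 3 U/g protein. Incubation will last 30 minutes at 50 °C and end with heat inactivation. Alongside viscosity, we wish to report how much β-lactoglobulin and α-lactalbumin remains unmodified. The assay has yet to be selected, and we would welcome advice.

Review: The task is to count surviving molecules among many newly made relatives. In such mixtures, any single separation may put different species together and make the familiar one seem more plentiful. A drug travelling in an albumin-sized plasma fraction, for example, can remain there when albumin is absent, possibly carried by other proteins of that size.

The obvious assay here, reversed-phase HPLC, invites a comparable mistake. Cross-linked products probably elute with the whey proteins, whose peaks can increase even as their monomers are lost. You could report complete survival of partly modified protein.

Undiminished peaks therefore need confirmation by a different principle. Specify non-reducing SDS-PAGE on 4–20% gels with milk standards, covering 0, 1, 2 and 3 U/g under identical heating, plus unheated milk. Avoid substituting size exclusion, where casein monomers overlap whey proteins. Obtain percentages by calibrated densitometry against the heated zero-dose sample, and describe preservation as unconfirmed wherever you have only HPLC areas.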